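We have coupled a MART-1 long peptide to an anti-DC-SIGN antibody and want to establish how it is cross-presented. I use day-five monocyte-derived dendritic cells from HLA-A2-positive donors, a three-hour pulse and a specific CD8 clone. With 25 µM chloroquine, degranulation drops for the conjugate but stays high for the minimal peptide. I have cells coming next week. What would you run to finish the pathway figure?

Degranulation comes at the end of a chain: uptake, cleavage, loading and display on HLA-A2. Your chloroquine treatment can reduce HLA-A2 itself, which abundant minimal peptide probably masks.

Make HLA-A2 staining your priority. Include every drug and activation state at the assay's dose and duration, and express background-subtracted fluorescence as a fraction of that donor's vehicle value. Add a peptide control titrated to the conjugate's response. Should HLA-A2 decline, your legend must say that reduced display and impaired processing are indistinguishable.

Build the figure around inhibitors that leave HLA-A2 and viability intact. Try epoxomicin at 0.25 µM, MG132 at 10 µM and cathepsin S inhibitor at 5 µM, starting 30 minutes early and continuing throughout. Show separate panels with and without 100 ng/ml LPS, as proteasome dependence may appear only with stimulation. Add LPS with the antigen, because overnight pretreatment can remove most DC-SIGN.

After washout, measure CD107a/b at 45 minutes and interferon-γ overnight. Confirm any cytosolic assignment by blocking TAP. These expectations come from limited work, so your conjugate may behave differently.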